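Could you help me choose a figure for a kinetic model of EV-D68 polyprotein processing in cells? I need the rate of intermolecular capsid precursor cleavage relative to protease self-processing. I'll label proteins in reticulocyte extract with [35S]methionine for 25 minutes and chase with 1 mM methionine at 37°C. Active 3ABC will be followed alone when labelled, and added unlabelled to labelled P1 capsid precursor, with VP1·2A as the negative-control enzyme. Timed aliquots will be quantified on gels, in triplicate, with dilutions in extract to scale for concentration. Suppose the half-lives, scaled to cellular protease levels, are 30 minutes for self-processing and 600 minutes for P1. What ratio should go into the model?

The enzyme you are adding to P1 is 3ABC, whereas the main capsid-processing protease in enterovirus-infected cells is 3CD. They share the 3C active site, but the 3D portion strongly improves recognition of P1. In poliovirus, 3CD cuts P1 far more efficiently than 3C does, particularly at the VP0–VP3 junction. I can't say how large the difference is for EV-D68, but it could well be an order of magnitude or more.

Your half-lives give rate constants of about 0.023 per minute for self-processing and 0.0012 per minute for P1, a ratio of 0.05. That describes 3ABC in extract, and I would not use it as the cellular ratio, because it probably understates capsid cleavage and could create an artificial bottleneck in the model. Scaling to cellular protease levels corrects for the amount of enzyme, but cannot correct for its substrate preference. The VP1·2A control won't reveal the difference either.

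Repeat the P1 time course with unlabelled EV-D68 3CD, alongside 3ABC at matched concentrations, and follow both the loss of P1 and the appearance of VP0, VP3 and VP1. Use the dilutions to obtain a second-order rate constant, which the model can multiply by the 3CD concentration as it rises during infection. Keep self-processing as a first-order step if its rate is unchanged by dilution. Until then, leave the ratio as a free parameter, with 0.05 as a tentative lower bound.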